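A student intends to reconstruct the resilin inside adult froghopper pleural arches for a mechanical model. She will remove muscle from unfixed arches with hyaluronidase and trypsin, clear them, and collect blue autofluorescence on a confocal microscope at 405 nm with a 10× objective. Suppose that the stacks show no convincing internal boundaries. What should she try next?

Most people would fear that the enzymes had eaten the resilin, but her protease is trypsin, which this resilin resists.

More important is her reliance on one band of light to identify one component of a composite. If a second component registers in that band, the instrument merges them, however carefully it is adjusted. Microbiologists face this in coloured wood hydrolysate, where bacteria lighten the broth as they cloud it. Optical density lumps the changes together and can hide growth.

In the arch, the second contributor is chitinous cuticle, itself blue under 405 nm light. That line also probably excites resilin poorly, since its optimum is near 320 nm. Turning up the laser would brighten both materials, and tracing everything blue would tend to put too much resilin in her model.

Confocal autofluorescence is inadequate for this boundary, so she should give resilin a separate signal. After photographing the arches under wide-field ultraviolet, she should stain them overnight with 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100, and then clear them. Resilin is imaged with 488 nm excitation and 520–580 nm collection, and cuticle with 405 nm excitation and 410–465 nm collection. The dye should agree with her photographs and outline a large region and a smaller ovoid one, divided by thin cuticle.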